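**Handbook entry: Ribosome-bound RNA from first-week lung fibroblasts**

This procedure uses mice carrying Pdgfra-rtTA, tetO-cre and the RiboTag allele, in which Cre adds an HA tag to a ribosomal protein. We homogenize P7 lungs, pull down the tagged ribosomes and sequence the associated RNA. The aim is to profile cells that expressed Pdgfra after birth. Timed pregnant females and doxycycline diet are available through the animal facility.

The step that matters most is giving doxycycline directly to the newborns. Feeding the dam works during pregnancy, but after delivery the drug must travel through milk, which probably supplies too little. Cells that fail to recombine make no tagged ribosomes, so yield falls and background RNA makes up more of the sample.

1. **Keep pregnant females on standard diet.** Earlier exposure would tag additional embryonic lineages, including some endothelium, and add their transcripts to the profile.
2. **Weigh each pup at P0 and calculate its dose.** The volume in microliters equals 100 mg/kg × weight (g) ÷ concentration (mg/mL). A convenient solution is 10 mg/mL in sterile saline, which gives 12 µL for a 1.2 g pup.
3. **Inject each pup once, intraperitoneally.** This bypasses the milk, which injecting the dam does not. Use a 30-gauge or finer needle and note any leakage, since one droplet can hold much of the dose.
4. **Feed the dam 625 mg/kg doxycycline diet from P0 until harvest at P7.** Exposure continues, so record the sample as a week of labeling and not as a pulse at birth.
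5. **Reserve a lobe from each pup in the first litter.** Stain for HA and PDGFRα, and count the fraction of PDGFRα-positive cells that are tagged. Enrichment of fibroblast transcripts cannot establish coverage, because a few tagged cells could also produce it.
6. **Process undosed pups of the same genotype alongside them.** Only rare cells should be tagged, which confirms that recombination depends on the drug.
7. **Resolve poor coverage before sequencing.** Check injection technique first, then pilot repeat dosing.

The advantage over diet alone has little quantitative support, and poor milk transfer is a presumed cause. Maternal dosing may be enough for another driver or tissue, so compare routes on a small scale when adapting this entry.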